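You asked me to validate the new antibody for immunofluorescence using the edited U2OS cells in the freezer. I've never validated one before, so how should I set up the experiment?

Stain the edited and parental U2OS side by side, looking for signal that disappears in the edited cells. I'm assuming they're knockouts, so check the genotyping record first and compare the edit with the antibody's epitope. A small indel, especially at or just after the start codon, can leave a shortened protein that still stains, because translation may begin at a later in-frame ATG.

1. Thaw both lines, passage twice, and seed on #1.5 coverslips to reach 60% confluence.
2. Fix one set in 4% paraformaldehyde for 15 minutes, then permeabilise in 0.1% Triton for 10. Fix another in methanol at -20°C for 10 minutes, since some epitopes prefer it.
3. Block in 3% BSA for an hour.
4. Apply primary overnight at 4°C at 1:100, 1:300 and 1:1000, including a no-primary control.
5. Wash three times, add secondary at 1:500 with DAPI for an hour, wash and mount.
6. Set exposure on parental cells, keep it identical for both lines, and measure about 100 cells each. Repeat the best condition twice.

It helps to label one line with CellTracker and mix them, so you can compare neighbours in one field.

A pass is the expected localisation in parental cells and near-background signal in knockouts. If both stain, even faintly in the edited line, try siRNA in both: fading in the edited cells suggests residual protein, while no change despite good knockdown suggests nonspecific binding. If that's unclear, stain a gene-deletion line with no transcript alongside them before blaming the antibody. If neither stains, check that U2OS expresses the target.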